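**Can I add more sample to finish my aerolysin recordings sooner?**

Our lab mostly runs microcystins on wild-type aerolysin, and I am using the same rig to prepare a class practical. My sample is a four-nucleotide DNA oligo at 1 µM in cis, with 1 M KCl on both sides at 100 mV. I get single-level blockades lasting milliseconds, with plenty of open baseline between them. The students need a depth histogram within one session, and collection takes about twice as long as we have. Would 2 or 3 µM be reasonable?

Yes, try 3 µM, which should leave you some time to spare.

Your labmates may be wary because their microcystins behave differently. In 4 M KCl, aerolysin takes up those peptides so readily and retains them so long that an excess causes stepped blockades and a pore that often will not reopen. That is why they would use around 50 nM MC-LR, or 25 nM at most of MC-LY or MC-LW at 160 mV.

You are measuring a short oligo in 1 M KCl. It is gone within milliseconds, and micromolar concentrations are routine for that experiment. Your collection time is set by how often molecules arrive, so adding more is the right remedy.

Add the stock to cis, mix gently, and leave the voltage alone. Count events for a couple of minutes, expecting the rate to rise roughly in proportion to concentration. Divide your target count by that rate to get the recording time. The students can then plot the percentage drop from open current for each event and fit a Gaussian to the peak.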